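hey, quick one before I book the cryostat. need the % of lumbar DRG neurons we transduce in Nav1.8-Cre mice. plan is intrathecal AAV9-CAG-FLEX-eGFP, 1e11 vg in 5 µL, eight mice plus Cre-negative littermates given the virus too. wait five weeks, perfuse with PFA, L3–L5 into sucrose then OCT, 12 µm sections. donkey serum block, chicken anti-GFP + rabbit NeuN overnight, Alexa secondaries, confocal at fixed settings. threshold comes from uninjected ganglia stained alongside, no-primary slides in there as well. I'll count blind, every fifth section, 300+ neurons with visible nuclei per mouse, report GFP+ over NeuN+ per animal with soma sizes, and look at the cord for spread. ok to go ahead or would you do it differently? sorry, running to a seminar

Let's start with what the fraction means. FLEX only switches on where Cre is present, so we are counting neurons that took up virus and also belong to the Nav1.8 lineage. Dividing by NeuN gives the percentage of all lumbar DRG neurons expressing the transgene, which fits your question. It would understate efficiency within the Cre-positive population, but you aren't claiming that. Some larger GFP-positive cells wouldn't be alarming either, because the lineage includes some myelinated afferents.

Next we should ask whether green could mislead us. FLEX preparations can leak, and antibody amplification makes faint leak visible, but the injected Cre-negative littermates test exactly that. DRG neurons also contain autofluorescent lipofuscin. Your uninjected ganglia, stained alongside, build that background and any nonspecific antibody binding into the threshold, while the no-primary slides help separate the two. Five weeks is ample for expression, and anti-GFP staining should recover signal weakened by fixation.

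Then we have the counting. Every fifth 12 µm section puts our samples 60 µm apart, well beyond a nuclear diameter, so we shouldn't count any nucleus twice. Larger nuclei appear in more sections, which could modestly favour large neurons and pull the percentage down. Requiring a visible nucleus limits that bias, and your soma sizes will show which populations are labelled, so I wouldn't move to full stereology for this purpose.

Finally, lumbar punctures sometimes miss, but reporting each animal will expose a poor injection, and the dose and volume are reasonable. In the cord we should expect green fibres in the dorsal horn from the transduced afferents, so it is labelled cell bodies that would suggest expression beyond the ganglia.

I'm fairly confident that none of these risks would materially distort the number you want, since the main ones already have a matching control. Go ahead as planned and book the cryostat.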